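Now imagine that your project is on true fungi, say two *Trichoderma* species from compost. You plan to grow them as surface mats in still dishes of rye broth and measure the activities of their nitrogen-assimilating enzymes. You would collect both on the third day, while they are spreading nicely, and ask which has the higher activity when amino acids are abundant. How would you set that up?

Measure the free amino acids left in each dish before you accept its mat. Take broth at harvest, remove the protein with sulfosalicylic acid, and put it through an analyzer beside uninoculated broth from the same batch.

Why bother? Three oomycetes, *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum*, use about half that supply in shallow rye broth by 20% coverage and nearly all by 80%. And they carry on growing. A thriving mat can thus be sitting in depleted medium, which can distort a species comparison. For your fungi, that is something to check, and you cannot borrow those percentages. Pilot several harvest sizes and find where each species leaves about half.

Is this certain to give a fair comparison? No. It is workable in those oomycetes, but has not been shown to beat staging by time or size alone. Nor does the assay tell you whether hyphae are starving. It does tell you whether amino acids were still available, which your question requires. So harvest the faster consumer earlier, assay every dish, and drop the overly depleted ones.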